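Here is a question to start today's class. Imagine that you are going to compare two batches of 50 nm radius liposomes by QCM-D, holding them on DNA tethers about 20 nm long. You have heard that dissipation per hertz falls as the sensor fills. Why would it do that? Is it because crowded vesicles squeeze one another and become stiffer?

It certainly falls. Dissipation goes roughly as the frequency shift to the power 0.85, so you should expect ΔD/|Δf| to be about 40% higher at 5 Hz than at 50 Hz.

But you don't need stiffening to get that. Simulated spheres that are perfectly rigid do it too, when held about 10 nm or more off the surface. Neighbors interact through the liquid, and dissipation lags behind coverage while the frequency shift keeps pace. So hydrodynamics is sufficient in a model, which stops short of proving it is the whole cause in real vesicles.

Whatever the cause, think about what happens if you extrapolate the ratio linearly to zero. Fit early points and you get one intercept. Fit late points and you get a lower one. A batch that merely binds less could pass for softer.

So give your two batches identical tethers, buffer, overtone and frequency normalization. Zero both channels right before binding. Pick a shift both reach, comfortably clear of noise, say 20 Hz, and compare their dissipation there, where the drift cancels.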